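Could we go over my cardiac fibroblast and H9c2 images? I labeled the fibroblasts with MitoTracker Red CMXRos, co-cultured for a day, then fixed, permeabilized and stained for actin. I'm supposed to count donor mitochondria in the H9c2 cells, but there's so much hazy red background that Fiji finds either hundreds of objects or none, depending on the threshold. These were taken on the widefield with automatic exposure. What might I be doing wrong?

My best bet is that you're thresholding dye that has spread beyond the donor mitochondria, with widefield blur adding haze. CMXRos can leak into H9c2 cells over a day, and permeabilization can increase diffuse signal. Automatic exposure then brightens dim fields, so no single threshold works.

First, image the co-culture, unstained cells, actin-only cells and H9c2 cells given medium conditioned by labeled donors for a day, all at one manual exposure. Red networks in the medium control indicate leakage, red stress fibers indicate actin bleed-through, and haze in unstained cells indicates autofluorescence. Comparing a dish before and after processing will reveal fixation losses.

Next time, try 50 to 100 nM CMXRos for 20 to 30 minutes and wash five times. Donors keep releasing dye after rinsing, so rest them in dye-free medium for about 24 hours and wash again at harvest. Your cells and dye may need a different interval, so check that the medium control is dark and donors stay bright. Fix in warm 4% formaldehyde for 15 minutes, permeabilize with 0.1% Triton for five minutes, and use far-red phalloidin. Prelabel the H9c2 cells too, since actin won't reliably distinguish them from fibroblasts. Take confocal z-stacks, or deconvolve widefield stacks.

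In Fiji, outline recipients, subtract background with a rolling ball radius equivalent to about 2 µm, then apply one control-based threshold and a minimum object size. Check several cells by eye.

Treat the current images as qualitative. If the medium control still shows leakage after the rest, switch to mito-DsRed fibroblasts, because thresholding cannot tell transferred dye from transferred mitochondria.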